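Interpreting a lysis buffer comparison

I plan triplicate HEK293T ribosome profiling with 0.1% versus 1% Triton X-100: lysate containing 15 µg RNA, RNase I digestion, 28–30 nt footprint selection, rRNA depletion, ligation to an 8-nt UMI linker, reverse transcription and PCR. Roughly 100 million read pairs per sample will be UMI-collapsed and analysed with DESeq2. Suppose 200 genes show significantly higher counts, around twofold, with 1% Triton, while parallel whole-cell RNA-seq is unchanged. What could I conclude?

I'll begin with how many molecules there are. Fifteen micrograms of RNA represents roughly 5 pmol of ribosomes, or three trillion. Even if only one in a thousand yields a library molecule, I have billions against 100 million reads. Could PCR still inflate a few fragments enough to double a gene's count? Copies share a UMI and collapse to one, so the excess would have to survive through UMI errors, recur across replicates and favour one buffer for 200 genes. That seems very unlikely.

Could the UMIs run out? Eight nucleotides give 65,536 labels for each distinct footprint. An ordinary gene has thousands of reads spread over hundreds of positions, far below that ceiling. Only extreme peaks would approach it, and saturation would compress their differences.

The detergent is more plausibly in short supply. Triton at 0.1% is about 1.6 mM, several times its critical micelle concentration, but only 1 mg per mL. Ten million cells contain very roughly a few tenths of a milligram of lipid, so in a small lysis volume it could open cells while incompletely dissolving internal membranes. Some ribosomes would then leave with the debris, whereas 1% provides ample excess. That is a real buffer effect of the kind I'm testing for, and the cells were identical until lysis.

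I would conclude that 1% Triton gives about twofold greater relative recovery of footprints from these 200 genes, most likely through better extraction. Unchanged whole-cell RNA-seq supports that, and I wouldn't describe it as increased translation in living cells. I'd look for enrichment of secretory, membrane-protein or mitochondrially encoded transcripts, and confirm that the gain extends along coding regions with similar footprint length and periodicity. Measuring a few of these mRNAs in the cleared lysate and pellet would establish whether 0.1% leaves them behind.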